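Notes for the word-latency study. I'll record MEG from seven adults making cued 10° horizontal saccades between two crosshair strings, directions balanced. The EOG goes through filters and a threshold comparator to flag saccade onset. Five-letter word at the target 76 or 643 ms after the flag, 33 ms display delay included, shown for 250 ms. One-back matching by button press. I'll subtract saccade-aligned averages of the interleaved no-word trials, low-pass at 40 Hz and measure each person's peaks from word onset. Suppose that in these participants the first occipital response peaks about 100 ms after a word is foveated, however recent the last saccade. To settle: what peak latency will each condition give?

Your two conditions share a clock only if word onset is also the moment of foveation, so I first checked whether the eyes could still be moving at 76 ms. A 10° saccade lasts roughly 40–55 ms. The flag comes after true onset, because filtering and threshold crossing both add delay, and the display lag is already included. The word therefore appears at least roughly 20–35 ms after a typical landing. Even an unusually slow 80 ms saccade would cost only a few milliseconds, and a typical undershoot of up to a degree still leaves the word in central vision.

The other difference is that the early word's response overlaps the response to landing on the crosshairs, along with the eye movement artefact, whereas the late word arrives on a quieter background. Your no-word trials contain the same saccade and landing image, and interleaving keeps preparation matched, so saccade-aligned subtraction should remove both. Neural responses needn't add perfectly, and the early word's response may differ in amplitude. But a change in size alone doesn't move a peak, and you are supposing that saccade recency leaves the underlying latency unchanged.

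Expect a peak about 100 ms after word onset in both conditions, with no appreciable latency difference. That corresponds to about 176 ms after the flag for the short delay and 743 ms for the long one, with no further correction for the 33 ms display delay.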